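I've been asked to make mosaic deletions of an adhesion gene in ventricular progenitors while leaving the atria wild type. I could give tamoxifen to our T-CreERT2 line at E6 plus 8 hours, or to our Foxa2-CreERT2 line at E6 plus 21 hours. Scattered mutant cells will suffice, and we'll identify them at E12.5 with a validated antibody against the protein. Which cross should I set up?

A mismatch between reporter and deletion would be the usual worry, but I'll be scoring the protein itself. What bothers me is that the first option uses a clock to choose between consecutive users of one promoter. If induction spans both, whichever expresses it more strongly may be hit harder, regardless of order.

A gavage acts for a day or longer. Ventricular progenitors leave the streak while T is weak, and atrial progenitors follow hours later when it is strong. That is probably why an early dose recombines a reporter about three times as completely in atria. My floxed allele may have different efficiencies, but I should expect to mutate the very chambers I need as controls.

So I can't count on the drug wearing off, and I'll take Foxa2, which the atrial lineage doesn't use. Reporter coverage is around 10% of ventricle, which would suit a mosaic, though I'll need spare litters because some hearts go unlabelled. I must also allow for deletion in outflow tract, endoderm and axial mesoderm. I'll mate for two hours, dose at E6 plus 21 hours, and check that the E12.5 atria retain the protein.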